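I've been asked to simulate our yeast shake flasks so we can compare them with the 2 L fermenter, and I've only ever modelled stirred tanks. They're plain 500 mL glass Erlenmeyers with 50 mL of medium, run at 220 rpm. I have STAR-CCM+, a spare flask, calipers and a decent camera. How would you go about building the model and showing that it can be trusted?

I would build a transient VOF model and validate it against filmed liquid shape and published power data. First find the shaker's orbit diameter, usually 25 or 50 mm, by taping a pen to the platform and tracing its circle.

Revolve a profile traced from a photograph, scaled with your calipers and corrected for glass thickness. Continue the corner arc past the widest point until it is tangent to the cone, since even a slight kink there can lower the simulated crest and put a false shoulder in the trailing edge. Check the profile against the levels of known water volumes. Hold the mesh still and apply gravity plus a horizontal acceleration rotating at 23.0 rad/s, of 6.6 m/s² for a 25 mm orbit or 13.3 for 50 mm. The flask orbits without spinning, so your usual impeller setup won't carry over.

Start with 1 mm cells, wall prism layers, SST k-omega, water properties, surface tension and a 20 degree contact angle. Keep the interface Courant number below 0.5, run about ten revolutions until torque settles, and average five more. Repeat on a finer mesh, checking volume conservation.

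Film dyed water at two or three speeds, comparing the whole outline and aiming for crest heights within a few millimetres. Compare power from wall torque with the Büchs correlation for unbaffled flasks, expecting roughly 1 to 2 kW/m³.

For yeast, oxygen supply is usually the deciding comparison with the fermenter. Measure kLa or use a flask correlation, because VOF rarely resolves the wall film that contributes to it.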